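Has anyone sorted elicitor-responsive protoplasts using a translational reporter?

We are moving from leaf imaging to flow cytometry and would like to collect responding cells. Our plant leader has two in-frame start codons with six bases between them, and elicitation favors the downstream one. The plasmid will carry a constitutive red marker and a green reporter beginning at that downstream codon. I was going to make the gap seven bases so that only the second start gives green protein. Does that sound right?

Seven bases fixes the frame, but resting cells will probably still turn green, because some ribosomes scan through the upstream start. Cells carrying lots of plasmid could then enter your gate without responding.

Make the gap 22 by adding a 15-nucleotide spacer, and at the same time put the upstream start in a strong plant consensus context, adenine-rich with a purine three bases before it. The pairing matters most, as each change by itself can leave background. A stronger start can still be bypassed on elicitation, and the native coding sequence may be dispensable. Leave the leader full length, introduce no other start, and keep the upstream frame open until it passes the green start.

Support is qualitative and limited to one leader, so check yours. Compare green-to-red ratios with and without elicitor for the seven-base, context-only, spacer-only and combined versions, including in-frame controls. Confirm that reporter mRNA stays flat. Protoplast preparation can itself activate defense responses, so also check resting background by immunoblot in intact tissue.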